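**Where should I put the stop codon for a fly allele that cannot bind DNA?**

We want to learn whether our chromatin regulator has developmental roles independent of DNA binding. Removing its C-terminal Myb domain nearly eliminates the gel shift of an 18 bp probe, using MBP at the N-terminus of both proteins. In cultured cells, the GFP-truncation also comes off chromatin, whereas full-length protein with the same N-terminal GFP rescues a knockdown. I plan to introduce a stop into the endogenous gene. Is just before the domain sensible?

Before making flies, establish that the protein they would produce really fails to bind. Your allele will be untagged, whereas all your evidence comes from N-terminal fusions.

Suppose there is another DNA contact near the N-terminus. MBP or GFP could block it with little consequence while the Myb domain is present. Delete Myb, and the fusion has nothing left to bind with. Your flies would have that contact available, so you might call a function independent of DNA binding when the protein still binds. The rescue cannot exclude this, because it tested only full-length protein.

I would work in this order, giving priority to steps 2 and 3.

1. Run a DNA-binding residue predictor over the entire sequence, ends included, and place tags away from likely contacts.
2. Prepare both proteins with cleavable MBP. Cut it off, then remove MBP, protease and uncut fusion. If that proves impractical, compare an N-tagged pair with a C-tagged pair.
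3. Titrate cleaved and uncleaved pairs against roughly 1 nM labelled 20, 40 and 60 bp DNA, keeping buffer and GC content constant. An 18-mer may be too short for multiple contacts, so longer DNA could change the answer.
4. Work out R = KD(truncated)/KD(full-length) for each condition, reporting a bound if binding is too weak to fit. If tagged R divided by untagged R departs from one beyond replicate error, the tag is changing the deletion's effect.
5. Repeat the cell experiment with C-terminal GFP on both proteins, or use untagged versions and an antibody against the retained region. Equal expression does not settle the matter.
6. Check oligomeric state, since your allele might also disrupt dimerization.

Introduce the stop if binding stays lost across tag arrangements and lengths. If the untagged truncation retains appreciable binding, this allele cannot answer your question. How often tags mislead this way is unclear, so test your own pair.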